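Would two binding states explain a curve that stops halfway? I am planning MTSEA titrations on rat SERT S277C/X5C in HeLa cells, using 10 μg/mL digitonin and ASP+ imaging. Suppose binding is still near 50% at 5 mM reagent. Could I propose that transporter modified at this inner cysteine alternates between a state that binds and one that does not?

No, you would be modeling transporter that never reacted. Your digitonin dose permeabilizes the cells too poorly for complete modification, even with 5 mM MTSEA. At 25 μg/mL, inhibition of this mutant is complete. Use that dose during treatment, wash, and quantify ASP+ at the membrane, as uptake will be almost gone. Correct for background with fluoxetine and compare against equally permeabilized cells without MTSEA. Run the X5C parent too, expecting inhibition a few hundred times slower. Set the two-state model aside and collect your curve at 25 μg/mL.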